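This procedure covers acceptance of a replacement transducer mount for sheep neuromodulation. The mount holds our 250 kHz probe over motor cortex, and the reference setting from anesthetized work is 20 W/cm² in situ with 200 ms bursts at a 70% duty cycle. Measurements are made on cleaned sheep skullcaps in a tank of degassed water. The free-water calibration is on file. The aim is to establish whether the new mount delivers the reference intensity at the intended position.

1. Confirm the preparation. Awake sheep often react to anesthetized settings with head shaking and need individual reductions, commonly to about a third. A skullcap in a tank senses nothing, so use the reference setting unchanged.
2. Degas the bone and seat the mount on it. Trapped air scatters ultrasound and would make a good mount appear faulty.
3. Set the free-water pulse-average intensity to about 77 W/cm². With intensity transmission near 0.26, this should give 20 W/cm² behind the bone. Check that the hydrophone is rated for this exposure.
4. Scan around the intended focus and record the position and intensity of the peak. A single reading cannot distinguish a displaced beam from an attenuated one.
5. Repeat with the old mount on each skullcap at identical drive. Bone varies between specimens, and pairing isolates the contribution of the mount.
6. Accept the mount if position and intensity agree within the laboratory's usual limits. File the result as an acoustic calibration, since delivery is what was measured.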